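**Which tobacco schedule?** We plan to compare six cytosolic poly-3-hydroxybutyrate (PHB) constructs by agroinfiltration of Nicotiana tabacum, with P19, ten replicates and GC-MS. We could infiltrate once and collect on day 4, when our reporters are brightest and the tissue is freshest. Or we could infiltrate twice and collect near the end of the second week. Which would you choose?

**Best answer.** Ask whose speed set each date. When a rapid response fixes the cutoff for a gradual one, capable cases score as failures because they haven't had time. In Bacillus subtilis, a stress response rises within minutes with one compound but over hours with another, so the first compound's schedule misses most of the second's effect.

Your reporter is the rapid response, and polymer may be the gradual one. Day 4 could make all six constructs look useless.

I'd choose the second schedule. In N. benthamiana, cytosolic PHB can be undetectable at the day 3–5 expression peak, probably owing to slow accumulation, yet quantifiable on day 13 after re-infiltration on day 5. Start with those dates, using fresh cultures on the same marked areas. The lag is only a suspicion in your species, so sample one reference construct on days 4, 9 and 13 against pathway-free controls. Shorten later runs only if it is quantifiable earlier.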